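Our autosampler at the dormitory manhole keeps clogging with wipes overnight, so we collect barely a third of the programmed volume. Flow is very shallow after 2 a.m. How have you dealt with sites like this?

I'd start with the intake, which is probably both catching wipes and sucking air when the flow drops. Check the sampler log: failures that start around 2 a.m. and clear with the morning showers suggest low water, while failures that continue suggest a clog.

1. Fit a smooth, low-flow strainer and secure it along the channel bottom, pointing downstream so wipes slide past. Remove exposed cable ties and clamps, which snag them.
2. If it won't stay submerged, ask the sewer operator about a low weir to pool a few centimetres of water. This will need regular clearing.
3. Purge before and after each draw, enable two or three retries, and keep the line short and free of sags. Replace worn pump tubing and recalibrate the volume.
4. Skip roughly 2 to 6 a.m. and draw about 100 mL every 15 minutes otherwise, which gives 8 L. You'll miss little of the flow, but record the schedule change.

If it still clogs after a week, switch to a Moore swab or a torpedo passive sampler, tethered in the flow for 24 hours. These work well for detecting infections in a building, though results are only semiquantitative, so hang one during the trial as a backup. If you need concentrations, try a deeper manhole downstream, checking first which other buildings feed it.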